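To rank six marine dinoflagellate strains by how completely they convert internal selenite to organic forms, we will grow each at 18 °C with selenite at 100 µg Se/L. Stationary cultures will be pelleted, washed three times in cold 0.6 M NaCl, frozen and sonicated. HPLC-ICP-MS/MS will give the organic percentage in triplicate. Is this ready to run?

The draft infers what is inside cells from everything recovered with them. Whenever a measurement spans a boundary, material from both sides gets credited to one. Microscopists meet this when their focus is deeper than a cell membrane, and internal receptors are counted as surface ones.

Here, sonication will mix surface-bound selenite with the cell contents. Every organic percentage will be pushed down, and a strain with a stickier surface could be ranked as a poor converter.

Plain saline leaves selenite on these cells. Phosphate removes more, probably by competing for binding sites, and largely spares organic selenium. Amend the draft:

1. Chill 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5.
2. Wash three times in this, spinning at 3,800 × g for 10 minutes at 4 °C, then freeze immediately.
3. Before ranking, compare extracts after one, two and three washes. Selenite per cell should level off while organic peaks hold.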